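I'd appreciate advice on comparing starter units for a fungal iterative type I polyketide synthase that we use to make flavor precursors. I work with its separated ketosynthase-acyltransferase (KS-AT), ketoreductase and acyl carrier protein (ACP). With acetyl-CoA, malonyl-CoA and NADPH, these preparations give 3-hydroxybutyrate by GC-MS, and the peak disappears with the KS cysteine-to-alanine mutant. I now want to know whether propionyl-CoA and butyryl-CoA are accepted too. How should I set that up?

Run all three starters in parallel with your present ACP, keeping acetyl-CoA as the positive control in every batch. Some excised carriers load normally but give no condensation product with their own KS, which is why an untested pair deserves a comparison with *E. coli* ACP. Your pair already makes KS-dependent product, so that failure is absent and another carrier is unnecessary.

Hold the protein batches, holo-ACP concentration, malonyl-CoA and NADPH constant. Supply each starter at the same concentration, and sample replicate reactions at several times. Include the inactive mutant for each starter, plus a reaction without starter, since malonyl decarboxylation can supply acetyl units.

Use your established workup. Quantify 3-hydroxypentanoate from propionyl-CoA and 3-hydroxyhexanoate from butyryl-CoA against their own calibration curves, with an internal standard for recovery. Compare formation rates over the linear period.

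If a new starter gives nothing while acetyl-CoA works, report that this system does not detectably use it. Check KS priming and reduction of the corresponding ketoacyl intermediate before assigning that preference to a particular domain.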